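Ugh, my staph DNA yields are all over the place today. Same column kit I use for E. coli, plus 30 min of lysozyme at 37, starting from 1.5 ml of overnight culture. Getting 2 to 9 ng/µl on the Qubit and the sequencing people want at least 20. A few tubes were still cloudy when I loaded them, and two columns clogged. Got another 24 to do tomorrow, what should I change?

Swap the lysozyme for lysostaphin. S. aureus cell walls resist lysozyme, and the cloudy tubes and clogged columns point to intact cells going onto the membrane.

Here's what I'd do tomorrow.

1. Pellet 0.5 to 1 ml of culture and remove all the medium. Fewer cells will lyse more completely and be less likely to clog.

2. Resuspend thoroughly in 180 µl of your kit's Gram-positive buffer, or 20 mM Tris pH 8, 2 mM EDTA and 1.2% Triton X-100. Add lysostaphin to 100 to 200 µg/ml and incubate at 37 °C for 30 to 60 minutes.

3. Look for clearing before moving on. If a tube is still milky, add more enzyme and give it another 30 minutes.

4. Add RNase A if required, then proteinase K and the kit's lysis buffer, and incubate at 56 °C for 30 minutes. Keep that order, because proteinase K destroys lysostaphin.

5. Spin out any debris for 2 minutes at full speed, transfer the supernatant, then add ethanol if your kit uses it and load.

6. After the washes and a dry spin, elute in 50 µl of 10 mM Tris warmed to about 60 °C. Let it sit for 5 minutes before spinning, then pass the eluate through again.

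If you can't get lysostaphin by tomorrow, bead beat with 0.1 mm beads for three 30 second bursts, cooling on ice between them, and continue from step 4. That's fine for Illumina, but wait for the enzyme if you need long reads. Beads also help with coagulase-negative staph, which can be less sensitive to lysostaphin.

Run two samples through to the Qubit before committing the rest. If they clear but still yield poorly, check that ethanol was added to the wash buffers.

Keep today's preps, too. A bead cleanup from 100 µl down to 20 µl could get the better ones over 20 ng/µl, if that volume is enough for the facility.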